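An agent that disables its target often disables similar things, and the target then receives credit for them all. Clodronate liposomes, for instance, are injected into a mouse's abdomen to kill the macrophages there. They also drain into the blood and, even at low doses, destroy most liver macrophages. An outcome attributed to the abdominal cells may therefore belong partly to the liver.

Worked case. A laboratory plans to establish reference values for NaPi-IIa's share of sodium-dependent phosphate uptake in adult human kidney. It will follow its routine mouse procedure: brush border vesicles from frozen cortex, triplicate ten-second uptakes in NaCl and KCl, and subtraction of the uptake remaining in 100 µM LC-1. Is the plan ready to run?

Again a single agent defines a contribution, and anything else susceptible will be counted with it. NaPi-IIa stands where the abdominal macrophages stood, with NaPi-IIb and NaPi-IIc as the liver cells. These two carry almost nothing in mouse kidney vesicles, but 20–40% of uptake in human ones. The reference values would be too high by that many points, and experience with mice would give no warning.

The plan needs another arm, because LC-1 inhibits all three SLC34 transporters despite its published description. Run the selective inhibitor BAY-767 alongside it, titrating each up to 100 µM in 1% DMSO. After KCl subtraction, uptake removed by BAY-767 is NaPi-IIa, the additional amount removed by LC-1 is NaPi-IIb/c, and whatever survives LC-1 lies outside the family. Express each as a percentage of that donor's vehicle value.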